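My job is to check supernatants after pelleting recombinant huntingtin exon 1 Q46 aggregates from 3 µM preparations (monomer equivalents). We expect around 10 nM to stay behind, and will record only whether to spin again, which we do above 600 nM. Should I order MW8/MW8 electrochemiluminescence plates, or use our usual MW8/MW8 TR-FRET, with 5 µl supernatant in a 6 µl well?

These are dilute samples for an unwashed assay, where small amounts can disappear, probably into the background of unbound label. This TR-FRET sees nothing below roughly 40 nM, so a good supernatant will probably read blank. To put a number on it, I'd need the washed plates.

But nobody needs that number. Our cutoff becomes 500 nM in the well, comfortably inside the two-log range, and anything too dilute to detect passes anyway. I'll use TR-FRET with the usual 1 ng MW8-terbium and 10 ng MW8-d2, and respin whatever reads above a 600 nM standard treated the same way.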